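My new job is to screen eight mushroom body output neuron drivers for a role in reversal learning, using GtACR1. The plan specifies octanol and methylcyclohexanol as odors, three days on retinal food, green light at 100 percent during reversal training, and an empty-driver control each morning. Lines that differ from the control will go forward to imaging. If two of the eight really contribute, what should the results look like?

Before I sketch anything, I notice that every candidate gets one chance, at one extreme setting. A filter like that assumes that anything a weak perturbation reveals, a strong one will reveal better. If some responses peak partway up the range, it rejects real contributors, and they look just like true negatives.

My setting is the green light, and in this circuit a reversal phenotype can appear under weak illumination and be undetectable under the strongest. The explanation might involve the opsin, network feedback or the fly's reaction to light. It isn't known, nor is how often this happens, and bright light works well for other neurons. So I could see two hits, one or none, and any missed line would never reach imaging. The morning control wouldn't warn me, as it only gives the baseline at that same brightness.

I can't call a line negative from full power alone. I'll run every driver at 1, 5, 20 and 100 percent, with empty-driver flies at all four, keeping the light confined to reversal training and logging irradiance in the chamber. For each line I'll plot the difference from control against dose, with confidence intervals, correct for the thirty-two comparisons, and test whether genotype interacts with dose. Any effective dose gets repeated with new flies. If a line's effect holds up only in dim light, it still goes to imaging, at both the effective and the ineffective dose.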